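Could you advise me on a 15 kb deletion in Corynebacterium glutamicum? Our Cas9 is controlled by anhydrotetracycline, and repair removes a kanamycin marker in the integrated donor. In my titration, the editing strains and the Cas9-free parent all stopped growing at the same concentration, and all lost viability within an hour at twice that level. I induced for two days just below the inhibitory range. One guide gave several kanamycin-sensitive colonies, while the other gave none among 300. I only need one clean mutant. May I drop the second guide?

Yes, set it aside and work up the candidates you have.

A blank result deserves a retest when Cas9 toxicity has kept the inducer far below what the parent tolerates. In that case, one generation at several times the growth-arresting dose can supply more Cas9, and survivors recover on inducer-free plates. Your parent, however, stops growing at the same dose as the editing strains and dies quickly above it. The inducer itself sets your limit, so there is no room for a stronger exposure, and your induction was appropriate.

Streak the sensitive colonies to purity without inducer, and patch them again with and without kanamycin. Run PCR with primers outside both homology arms, then sequence the product. Check with an internal primer pair that the region is gone, using the parent as a positive control, and freeze a verified clone.

Record the second guide as below about 1% under these conditions, from the bound 3/n with n = 300. If no candidate passes, screen more colonies from the first guide or design another.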